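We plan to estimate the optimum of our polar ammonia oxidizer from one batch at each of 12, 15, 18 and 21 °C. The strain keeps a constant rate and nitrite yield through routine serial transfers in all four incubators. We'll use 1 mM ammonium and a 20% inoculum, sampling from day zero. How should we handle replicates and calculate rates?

Nitrite carried in with the inoculum needn't trouble you, because the day-zero sample measures it. What catches my eye is that one short run will represent long-term growth. That fails when performance erodes with continued exposure: a cold-adapted ammonia oxidizer can sprint at a warm temperature and then slow through three passages, probably as heat injury mounts, leaving the apparent optimum too high.

For that error to arise, the rate has to fall from transfer to transfer at one of the temperatures compared. Yours holds at all four, so the ordinary single-batch comparison is valid.

Start three bottles per temperature from one active culture. For each bottle, fit ln(nitrite) against time over the exponential segment, and treat that slope as one replicate. Report the mean and spread at each temperature, and take the fastest as the optimum among those tested.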